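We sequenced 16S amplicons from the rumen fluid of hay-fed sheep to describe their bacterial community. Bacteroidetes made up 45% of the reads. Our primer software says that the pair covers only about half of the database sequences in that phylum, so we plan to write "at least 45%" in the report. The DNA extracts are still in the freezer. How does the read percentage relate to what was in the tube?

Writing "at least" could get the direction wrong. A taxon starting at gene share pᵢ and amplifying aᵢ-fold yields read share pᵢaᵢ/Σ(pⱼaⱼ). Dividing by pᵢ leaves its amplification relative to the community average, which database coverage does not measure. Poorly covered Bacteroidetes can therefore be inflated if their competitors amplify worse.

On the same extracts, measure Bacteroidetes and total bacteria by qPCR. Divide read share by qPCR share, looking for departures above or below one beyond replicate variation. Also compare weighted primer scores with plain mismatch counts, which limited evidence suggests may track sequencing better.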